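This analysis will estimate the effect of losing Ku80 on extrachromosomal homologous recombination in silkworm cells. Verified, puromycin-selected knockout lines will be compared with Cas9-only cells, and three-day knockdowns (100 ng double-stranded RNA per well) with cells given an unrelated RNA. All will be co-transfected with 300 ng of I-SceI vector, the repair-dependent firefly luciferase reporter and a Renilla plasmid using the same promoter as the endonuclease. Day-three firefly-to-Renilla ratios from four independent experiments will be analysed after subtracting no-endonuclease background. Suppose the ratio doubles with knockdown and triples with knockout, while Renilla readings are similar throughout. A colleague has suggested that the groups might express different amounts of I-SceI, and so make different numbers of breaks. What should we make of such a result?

I start with what Ku80 does. It binds broken DNA ends, favours end joining and limits resection, so removing it should leave more cut reporter available for homologous repair. A larger effect from knockout than from partial depletion fits that.

Could the groups simply make different amounts of I-SceI? More cutting could raise firefly output, so the suggestion is reasonable. To explain the whole result, though, I would need at least roughly two and three times as much enzyme, and more if cutting is near saturation. Every group gets the same amount of vector, and Renilla is co-delivered and driven by the same promoter. Differences in uptake, promoter activity or general translation should therefore show up in Renilla, which is unchanged. What remains is a selective effect on I-SceI stability or activity, and I see no good reason for Ku80 loss to cause one that large.

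I also wonder whether puromycin selection picked out unusual cells. That could affect the knockout lines, but it would not explain the same direction of change after a brief knockdown with its own control.

I would read the result as showing that Ku80 restrains extrachromosomal homologous recombination, with repair output rising about twofold on depletion and threefold on knockout, most likely through reduced competition from end joining. Unequal I-SceI expression is an unlikely explanation, and an immunoblot would be optional reassurance. I would keep the claim to plasmid repair, since chromosomal effects may differ in size.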